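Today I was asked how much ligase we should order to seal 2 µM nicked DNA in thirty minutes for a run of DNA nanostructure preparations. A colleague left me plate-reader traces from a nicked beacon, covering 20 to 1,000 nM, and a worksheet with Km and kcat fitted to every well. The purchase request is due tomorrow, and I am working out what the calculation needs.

My estimate hangs on kcat, which that worksheet may understate. Beacon fluorescence can lag at high concentrations, so I could end up overordering. The rough threshold of 300 nM is weakly supported, so I will inspect our traces for delays and falling slopes.

I will refit v = Vmax[S]/(Km + [S]) safely below those, probably over 10–225 nM, accepting an extrapolated kcat = Vmax/[E]. Before budgeting for inhibition at 2 µM, I will check early product amounts on a urea gel with end-labelled, quencher-free substrate up to that concentration. Only a decline there would justify it.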